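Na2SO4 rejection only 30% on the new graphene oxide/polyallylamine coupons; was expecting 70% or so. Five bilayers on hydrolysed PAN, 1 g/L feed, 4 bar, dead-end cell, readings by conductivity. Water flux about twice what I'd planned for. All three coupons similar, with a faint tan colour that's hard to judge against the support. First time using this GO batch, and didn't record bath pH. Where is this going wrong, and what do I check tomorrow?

Most likely too little GO deposited, given the high flux and faint colour on all three coupons. Check these in order:

- Measure bath pH, which controls charge and uptake. Try fresh baths with GO near 4 and polyallylamine near 7.
- Compare the new GO with the old by UV-vis near 230 nm, and look for settling. Correct the concentration and sonicate briefly if needed.
- Confirm PAN hydrolysis with methylene blue, which should stain it much more than untreated PAN.
- Retest a compacted coupon with fast stirring and under 15% recovery, since polarisation lowers rejection.

Then coat old and new GO side by side, finishing with GO, because a polyallylamine top layer lowers sulfate rejection. If only the new batch fails, try eight to ten bilayers.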